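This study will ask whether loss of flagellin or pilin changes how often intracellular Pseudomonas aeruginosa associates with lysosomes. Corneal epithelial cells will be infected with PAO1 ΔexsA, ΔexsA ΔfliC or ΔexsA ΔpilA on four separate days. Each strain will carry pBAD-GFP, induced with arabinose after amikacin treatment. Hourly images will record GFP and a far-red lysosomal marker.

Labeling rationale. A common inducible label is a concern when a comparison includes bacteria capable of type III secretion. In secretion-competent PAO1, inducing pBAD-GFP lowers effector output in broth and gives less visible cytoplasmic spread than a secretion-promoter reporter does. All three strains here lack ExsA, the activator of that system. They have no type III secretion, or spread dependent on it, for induction to reduce. None could switch on the reporter.

Outcome. Within invaded cells, we will divide the number of GFP-positive objects overlapping the lysosomal marker by the total number of GFP-positive objects at each hour. Segmentation and overlap thresholds will be fixed before strain identities are revealed.

Comparison. Each double mutant will be compared with the ΔexsA parent imaged on the same day. The four infection days will be the independent replicates, and we will report differences with confidence intervals.

Decision. All strains will retain pBAD-GFP and receive 1% arabinose at the same time, and their lysosomal fractions will be compared without adjustment for labeling.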